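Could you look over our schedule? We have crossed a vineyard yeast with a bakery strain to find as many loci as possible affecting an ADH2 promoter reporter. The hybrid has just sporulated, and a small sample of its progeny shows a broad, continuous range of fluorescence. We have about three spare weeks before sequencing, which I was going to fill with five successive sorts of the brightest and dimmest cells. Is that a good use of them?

Put those weeks into two more meioses. Mate the spores randomly in bulk, sporulate, and repeat, with large populations and no selection. Only then sort the 5% tails, re-sorting twice if time remains.

Nearby alleles that push expression in opposite directions usually stay together through one meiosis and hide each other. Five sorts would mostly act on their small net effect. Recombination separates them, revealing additional loci and locating them more precisely.

Experience elsewhere is mixed, so save some current spores and compare peak counts at the same false discovery rate.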